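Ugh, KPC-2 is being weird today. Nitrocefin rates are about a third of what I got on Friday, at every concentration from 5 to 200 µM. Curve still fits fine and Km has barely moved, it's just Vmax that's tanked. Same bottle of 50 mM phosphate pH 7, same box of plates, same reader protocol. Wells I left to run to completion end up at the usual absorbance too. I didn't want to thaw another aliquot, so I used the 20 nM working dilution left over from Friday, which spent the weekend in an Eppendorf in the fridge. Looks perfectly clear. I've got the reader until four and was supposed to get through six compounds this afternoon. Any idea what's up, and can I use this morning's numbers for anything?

Your working dilution has most likely lost active enzyme. At 20 nM, protein sticks to the tube or unfolds without visible cloudiness. Unchanged Km and normal endpoints fit that.

1. Thaw a fresh aliquot and dilute it in a low-binding tube, with 0.1 mg/mL BSA in the buffer.
2. Compare old and fresh in triplicate at 100 µM nitrocefin, which takes ten minutes.
3. If fresh matches Friday or beats it, run your six compounds, with uninhibited controls on each plate. If both are slow, check the dilution arithmetic and temperature, then try another aliquot.

This morning's Km is usable, but Vmax and kcat aren't. Any inhibition data normalized to same-plate controls are provisionally fine if those controls held steady. From now on, make the dilution fresh daily.

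Keep your buffer today, but report Km and IC50s as apparent, since phosphate competitively inhibits KPC-2 and 50 mM can raise both severalfold.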